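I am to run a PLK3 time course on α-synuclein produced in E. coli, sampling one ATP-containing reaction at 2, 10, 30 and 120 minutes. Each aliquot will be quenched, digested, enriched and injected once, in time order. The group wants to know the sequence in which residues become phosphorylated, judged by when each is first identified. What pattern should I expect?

This plan treats a first sighting as the moment something was made. That fails if a signal can be there regardless and is caught only some of the time, because chance detections arranged along a time axis look like a sequence of events.

I expect real targets to accumulate. But recombinant α-synuclein can also yield sporadic phosphosites without any added kinase, perhaps acquired in the bacteria or arising from contaminating activity or carryover. One caught at 2 minutes would look like a favoured site, and one caught only at 120 like a slow one. I could end up describing an order for residues that PLK3 never modifies. Since other groups' results conflict, I need to see whether our material does this.

I will run three independent PLK3 reactions and three with substrate and ATP only, sampled at matching times, dropping a time point if instrument hours are short. Digestion, enrichment and searching will be identical, with controls injected first. In place of first identifications, I will plot peak areas from every run, normalised to β-casein added before digestion. A residue enters the PLK3 time course only if its curve rises reproducibly above the kinase-free curve.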